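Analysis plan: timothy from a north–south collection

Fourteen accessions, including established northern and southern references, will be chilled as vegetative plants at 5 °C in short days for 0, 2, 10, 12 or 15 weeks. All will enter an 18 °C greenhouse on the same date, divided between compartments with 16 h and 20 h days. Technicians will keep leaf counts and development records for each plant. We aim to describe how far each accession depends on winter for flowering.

1. Primary outcomes. We will analyse days from transfer to heading and the proportion of plants headed by day 100. Plants without heads will be reported as such and kept in the denominator. Every average date will appear beside its proportion, so that a few early plants cannot stand for a mostly vegetative group.

2. Leaf number. A decline with chilling will count as supporting evidence only. An unchanged count will never be read as absence of a response, because timothy commonly holds its leaf number steady while cold brings heading forward by weeks or makes it possible at all.

3. Tiller outcomes. Each tiller will be recorded as vegetative, elongating or generative. Those with palpable nodes and a vegetative apex are elongating and will count as non-flowering. Ambiguous apices will be dissected. We will compute 100 × generative tillers / all tillers, once for main tillers and once for side tillers.

4. Classification. Classes will come from the 16 h compartment and carry that photoperiod in their names. Accessions heading only after chilling are cold-requiring. Those heading without cold, but sooner or more completely with it, are facultative. Those heading equally quickly and completely either way are unresponsive. Latitude will play no part in assignment.

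5. Daylength. The 20 h results will be analysed separately to ask whether long days replace cold. Northern accessions can head unchilled there despite requiring cold at 16 h, so pooling the compartments could erase a real requirement.

6. Saturation. We will report the shortest chilling period after which neither heading date nor either tiller percentage improves. Main tillers level off first and will not determine this alone.

7. Verification. The references must separate as expected, and accessions that never head will be retested under longer days. This scheme has little greenhouse evidence behind it and heading can vary sharply between runs, so we will repeat the experiment and report any changes of class.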